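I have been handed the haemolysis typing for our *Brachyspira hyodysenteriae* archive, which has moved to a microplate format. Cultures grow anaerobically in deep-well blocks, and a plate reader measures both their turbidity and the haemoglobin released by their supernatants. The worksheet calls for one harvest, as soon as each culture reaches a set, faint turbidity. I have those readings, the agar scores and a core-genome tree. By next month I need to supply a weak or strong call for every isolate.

What does a low reading on this worksheet tell me? It only shows that the isolate had little activity in a thin culture. Some strains of this species look weak both there and on agar, yet equal the strong reference once denser. Extra wells at the same turbidity would only make the wrong call more precise. Above all, I need a later harvest.

First, I must choose the densities. The working values are OD600 0.25 and 0.55, within about 0.05, but our reader has a different light path from a cuvette, and growth in blocks may differ too. I will use pilot growth curves to set our early and later points.

Second, I will harvest independent cultures of each candidate at both points, each time with a matched strong reference and a known weak control. Apparently weak isolates outside the main weak subclade go first, together with one member of it.

Third, I will put the supernatants on washed sheep erythrocytes, with sterile broth and detergent wells on every plate. Percentage lysis is 100 × (sample − broth)/(detergent − broth). If wells saturate, I will dilute candidate and reference equally, because two readings at the ceiling can conceal a difference.

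Fourth, I will compare each candidate with the reference within each density, correct for multiple comparisons, and weigh the gaps against the scatter of my controls.

Then I can make the calls. Anything clearly lower at both points is weak. Anything that catches up is strong in capacity, with a flag for density dependence. A low early reading alone stays unresolved, and the tree never changes a label.

Nobody knows how common catching up is, or why it happens, and the later density is not a validated threshold. If activity is still climbing there, I will sample again further along the curve.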